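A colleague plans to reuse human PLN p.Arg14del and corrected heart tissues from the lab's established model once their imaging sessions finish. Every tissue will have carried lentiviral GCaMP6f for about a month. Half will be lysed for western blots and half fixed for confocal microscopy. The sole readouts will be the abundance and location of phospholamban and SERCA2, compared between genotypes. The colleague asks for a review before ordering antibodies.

Long-term GCaMP6f expression acts as a partial treatment in these mutant tissues, raising their force and lowering several metabolic and endoplasmic reticulum stress markers. A project measuring those outcomes entirely in imaged tissues would understate the disease and would need untransduced tissues of both genotypes.

This proposal measures only how much phospholamban and SERCA2 is present and where each protein sits. In this model, the sensor changes neither their amounts nor their locations. The imaged tissues are therefore suitable, and the ordinary procedure applies.

1. Collect both genotypes at the same age from several independent differentiations. Within each batch, assign tissues at random to lysis or fixation.

2. Prepare all lysates identically, including the heating step, which can alter the balance between phospholamban pentamers and monomers. Load equal protein, with both genotypes on each gel.

3. Choose a phospholamban antibody that recognises both normal and p.Arg14del protein. Quantify bands within the linear range, account for both monomer and pentamer, and normalise each target to a total protein stain.

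4. Divide mean normalised mutant signal by mean corrected signal within each batch, and summarise those ratios across batches.

5. Stain the fixed tissues together, adding a cardiomyocyte marker and a nuclear stain. Put the two targets in channels away from GCaMP's green fluorescence, use the same acquisition settings throughout and assess localisation without knowing genotype.

6. State in the methods that the tissues expressed GCaMP6f, and frame the conclusions around the abundance and distribution of these two proteins.

Casting an additional untransduced set would cost cells and a month of culture to guard against an effect that these readouts do not show. The plan is approved with the imaged tissues, and the antibodies can be ordered.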